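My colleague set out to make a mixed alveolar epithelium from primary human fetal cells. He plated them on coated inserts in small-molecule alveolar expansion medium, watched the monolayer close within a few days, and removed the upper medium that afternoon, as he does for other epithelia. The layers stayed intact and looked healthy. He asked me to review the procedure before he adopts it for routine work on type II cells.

His airlift comes too soon. In these fetal cultures, type II cells keep accumulating after the sheet closes, and they do so better while covered with medium, so even a healthy layer lifted at confluence will contain fewer. He should keep the inserts submerged for 7–14 days from seeding, then give them 7–14 days in air to mature junctions and surfactant production, using the same medium throughout. As the timing is not firmly established, he should confirm the benefit by counting HTII-280+ cells in equally old cultures lifted early and late.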